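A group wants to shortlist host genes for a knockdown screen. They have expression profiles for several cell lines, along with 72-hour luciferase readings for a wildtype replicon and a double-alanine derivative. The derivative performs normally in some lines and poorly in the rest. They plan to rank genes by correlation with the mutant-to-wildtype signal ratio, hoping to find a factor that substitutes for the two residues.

Sequence the replicon from every line with signal before ranking any genes. The reason follows from how the light is produced.

Suppose a culture contains M mutant genomes and W genomes that have regained wildtype sequence through copying errors. Both encode the same luciferase, so light is roughly proportional to M + W. The planned ranking assumes that W is negligible. During exponential amplification, however, W/M grows by exp(d × t), where d is the wildtype's growth-rate advantage and t is time. W can therefore dominate within 72 hours without cell-to-cell spread, and the ranking would then track where takeover happened.

Sequencing separates the terms. At each mutated base:

W/(M + W) ≈ wildtype peak height / summed peak heights.

Measure this in RT-PCR products from DNA-free input and successive harvests, checking that cellular replicon RNA clearly exceeds the polymerase-dead level. Wherever it rises, discard the ratio as a fitness measure and retest a fresh, verified clone, since contamination also supplies W. Count a line as tolerant only when the whole sequence is stable and early kinetics match wildtype.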